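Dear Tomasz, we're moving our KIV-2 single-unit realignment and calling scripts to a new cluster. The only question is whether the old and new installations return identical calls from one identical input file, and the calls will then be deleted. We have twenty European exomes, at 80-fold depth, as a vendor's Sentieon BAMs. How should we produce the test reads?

Taking reads from someone else's alignment would normally make me pause, because an early selection limits everything that follows. The vendor's mapping decides which reads count as KIV-2 rather than neighbouring kringles, and realignment to one unit can't reverse it. Real variants may vanish and false ones appear, which matters whenever the calls must describe the donor or match a benchmark's accuracy.

Yours need only match each other. Misassigned reads may well be present, but both installations will receive exactly the same ones, so they can't create a disagreement between clusters.

Extract straight from the vendor's BAMs, using your usual boundaries and keeping multimapping reads. Do that once per exome, feed the same file to both installations, and compare the positions, alleles and fractions that they report.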